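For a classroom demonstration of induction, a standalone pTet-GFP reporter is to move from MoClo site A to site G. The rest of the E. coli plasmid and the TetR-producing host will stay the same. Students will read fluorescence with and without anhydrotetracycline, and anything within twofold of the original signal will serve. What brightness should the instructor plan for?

Start from new signal = old signal × the effect of the move. With only the fusion site changing, that factor comes from the four-base scar ahead of the promoter. For J23100 or pBAD it can mean a change of more than tenfold, which calls for screened spacers when levels matter. This reporter uses pTet, which barely changes among A, E, F and G. The factor is therefore near one, and the class can tolerate anything from 0.5 to 2. Clone it directly, plan for the original brightness, and read the finished plasmid as usual.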